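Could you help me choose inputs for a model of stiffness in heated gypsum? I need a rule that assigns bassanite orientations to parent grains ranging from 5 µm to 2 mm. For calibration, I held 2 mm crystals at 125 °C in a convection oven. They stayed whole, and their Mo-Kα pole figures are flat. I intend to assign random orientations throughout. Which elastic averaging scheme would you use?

Settle the orientation rule before choosing an average, because your calibration covers only the coarsest grains. Millimetre crystals seem to hold water in cavities regardless of oven airflow. Gypsum dissolves there and bassanite precipitates at random. Micrometre grains let water out and can keep their orientation, so your rule could be wrong for the fines.

1. Most importantly, grind unheated crystals through a 35 µm sieve, and only then give them an hour at 130 °C. Heat millimetre pieces alongside them.
2. Weigh before and after. Fractional conversion is percentage mass loss divided by 15.7. A loss near 20.9% signals soluble anhydrite, which quickly returns to bassanite in air. Keep the products under dry nitrogen.
3. Deposit the fines from absolute ethanol onto carbon-coated TEM grids. Take diffraction patterns promptly at several positions on several grains, staying below roughly 3,000 electrons/Å². A porous, originally single grain giving one spot pattern supports inheritance.
4. Watch for beam damage. Vanishing weak h0l spots with odd l indicate insoluble anhydrite. Index any new rings, since they may be CaO.
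5. Rotate the large pieces through 360° in 5° steps with an area detector, and compute pole figures.
6. Heat another piece for 30 minutes at 100 °C and view it in transmitted light. Cavities and jumbled fibres would support the water explanation.

For fine grains that pass, provisionally put bassanite's c-axis along gypsum [001] only if your chosen cell places the calcium sulfate chains there. In I2/a or I2/c use [101], and in C2/c use [100], always stating the setting. Confirm this by indexing a parent, because the direct evidence comes from beam-induced conversion to anhydrite.

The size effect rests on limited evidence, and the crossover your model needs is unknown. Find it with a thickness series measured by one technique. Also test your real humidity, since fines enclosed in a solid may behave differently from loose powder.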